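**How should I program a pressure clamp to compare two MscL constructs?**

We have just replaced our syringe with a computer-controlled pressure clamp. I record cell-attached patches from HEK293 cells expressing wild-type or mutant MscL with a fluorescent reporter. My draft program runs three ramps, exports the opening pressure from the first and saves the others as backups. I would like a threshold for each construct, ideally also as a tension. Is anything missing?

Taking the first ramp and treating later changes as drift is common, but it can make different channels look identical. Early ramps often evoke partial responses, which are bursts of small events with a high threshold in either construct. Repetition often brings out full responses, which are larger, quieter and end sharply on release. Those reveal the mutation's effect. The likely cause is initial cytoskeletal resistance, which better pressure control won't remove.

1. Use matched pipettes. These pressures assume 6–10 MΩ.
2. Program ramps to about 150 mmHg that continue through flickers, followed by release and recovery.
3. **Loop until you have several full responses.** Try about ten cycles, then fix the maximum count, ramp speed and rest period in pilots.
4. Label sweeps by waveform with construct and pressure masked. Discard any that don't regain baseline.
5. Export the measured pressure at the first evoked current or clear slope change.
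6. **Average each class separately per patch, and compare full thresholds**, counting each cell once. Pooling shrinks the difference.
7. Report partial thresholds, cycles to conversion and the fraction of patches that never convert. Never fill a missing full value with a partial one.

Run the same program on reporter-only cells, which should give no comparable current. Plot threshold against cycle to confirm that full responses settle, and check that excised patches give similar values.

For tension, use τ = γ + rP/2, with adhesion γ of 1.6–3.7 mN/m, tip radius r and suction P at 133 Pa per mmHg. A 1 µm radius at 90 mmHg gives roughly 8–10 mN/m.

Do run the checks, because this advice rests on limited work with manual suction, and partial thresholds near the pressure ceiling may look more alike than they are. Cycling may not suit inactivating or tethered channels, and early responses may be more relevant if you care about undisturbed cells.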